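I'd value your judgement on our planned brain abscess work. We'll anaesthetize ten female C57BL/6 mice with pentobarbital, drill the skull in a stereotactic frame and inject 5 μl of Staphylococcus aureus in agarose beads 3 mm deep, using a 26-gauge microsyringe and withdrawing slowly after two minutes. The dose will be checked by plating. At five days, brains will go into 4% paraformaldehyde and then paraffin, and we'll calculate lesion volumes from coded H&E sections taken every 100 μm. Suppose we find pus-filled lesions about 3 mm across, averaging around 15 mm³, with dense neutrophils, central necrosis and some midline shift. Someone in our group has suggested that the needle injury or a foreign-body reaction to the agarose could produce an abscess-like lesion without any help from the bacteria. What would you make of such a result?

The suggestion can be weighed by following the injection through to the measured lesion. A 26-gauge needle is about 0.46 mm wide, so a 3 mm track disrupts roughly 0.5 mm³ of tissue. By five days, that normally leaves a narrow scar with some blood, macrophages and reactive glia. The injury would have to be about thirty times larger to explain the result.

The injection then deposits 5 mm³ of suspension, only part of which is agarose. Some may reflux or enter a ventricle, although the pause and slow withdrawal limit reflux. The liquid is absorbed and the beads remain. Even complete retention of the injected volume would account for only a third of the lesion. Agarose is fairly inert, and sterile beads would be expected to attract a thin rim of macrophages and microglia, with few neutrophils remaining by day five. They are very unlikely to produce millimetres of pus and necrosis with mass effect. Live S. aureus, in contrast, multiplies in and around the beads, releases toxins and keeps recruiting neutrophils, which accounts for all these features.

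During processing, paraffin embedding shrinks tissue and some loose pus may drop out of sections. These losses tend to reduce the measured volume, provided that the whole cavity is outlined. Sampling every 100 μm gives about thirty sections through the lesion, and a 3 mm sphere holds about 14 mm³, consistent with the stated average.

Such a result should be read as staphylococcal brain abscess, averaging about 15 mm³ in processed tissue. Needle injury and agarose probably contribute a little but cannot plausibly explain it. A Gram stain on spare sections would confirm cocci within the lesions, and a few sterile-bead mice would quantify the small procedural background if that figure is needed.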